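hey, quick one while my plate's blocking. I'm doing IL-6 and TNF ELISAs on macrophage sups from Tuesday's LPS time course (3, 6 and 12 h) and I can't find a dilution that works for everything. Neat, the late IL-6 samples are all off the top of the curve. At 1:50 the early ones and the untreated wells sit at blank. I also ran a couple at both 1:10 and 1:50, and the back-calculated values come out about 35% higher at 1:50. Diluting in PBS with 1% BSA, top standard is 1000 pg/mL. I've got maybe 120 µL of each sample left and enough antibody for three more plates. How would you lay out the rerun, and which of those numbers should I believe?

Use different dilutions for different time points, and provisionally believe the 1:50 values if they sit well within the curve. The 1:10 wells probably read low from flattening near the top standard or interference from the medium. If the 1:50 wells were barely above blank, trust 1:10 instead.

1. Use plate one as a pilot. Run one early and one late sample at 1:5, 1:10, 1:20, 1:50, 1:100 and 1:200 for both cytokines, since TNF peaks earlier. Include standards in both diluent and culture medium to check for interference.
2. Use plate two for IL-6. Pending the pilot, run untreated at 1:4, 3 h at 1:5 and 1:15, and later samples at 1:50 and 1:150.
3. Use plate three for TNF, with untreated at 1:4 and stimulated samples at around 1:10 and 1:50.
4. Run duplicates at 50 µL per well, which keeps each sample within your 120 µL, with fresh standards and a four-parameter fit on each plate.

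Accept mid-curve values where two dilutions agree within about 20%. If medium suppresses the standards, keep its percentage equal across standards and samples. Untreated wells at blank are normal, so report them as below detection.

If today's plate is one of those three, make it the pilot, and aliquot the sups now to avoid repeated thawing.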